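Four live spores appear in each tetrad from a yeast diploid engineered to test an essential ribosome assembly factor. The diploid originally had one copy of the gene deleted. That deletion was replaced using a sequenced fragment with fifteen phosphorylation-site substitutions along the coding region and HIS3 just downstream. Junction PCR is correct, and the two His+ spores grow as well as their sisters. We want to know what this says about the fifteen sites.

These colonies arise through integration, marker selection and spore survival. Integration happens beside a wild-type homolog, which can template the loss of substitutions. Selection demands only HIS3. Survival demands only a working gene. Complete harmless alleles and partly reverted alleles therefore predict identical plates and junction products.

Separating them requires reading the codons themselves, so sequence the whole gene in haploids from several transformants, and draw conclusions only about confirmed sites. Since the risk enters with integration, bypass persistent reversion using a centromeric plasmid in deletion haploids, reverified and compared with wild type on that vector.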